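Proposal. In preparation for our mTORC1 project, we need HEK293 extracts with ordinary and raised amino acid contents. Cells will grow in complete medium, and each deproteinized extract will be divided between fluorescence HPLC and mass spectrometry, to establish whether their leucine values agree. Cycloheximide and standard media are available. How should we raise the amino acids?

Review. Unequal cell numbers would be the usual concern, but both instruments receive the same extract. The convenient method is a translation block, which raises the question of whether one drug's several effects will be mistaken for one. That requires a second route into the readout. It can arise with S6K phosphorylation, because cycloheximide also depletes NPRL2, part of the GATOR1 brake on mTORC1, with a half-life near 15 minutes when tagged and overexpressed. Signalling experiments therefore need direct amino acid addition or NPRL2 tracking.

Your comparison has no signalling readout, and losing NPRL2 cannot make two instruments disagree about leucine in one tube. Treat with cycloheximide or vehicle for 30 minutes, wash cold, extract, and compare the paired values.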